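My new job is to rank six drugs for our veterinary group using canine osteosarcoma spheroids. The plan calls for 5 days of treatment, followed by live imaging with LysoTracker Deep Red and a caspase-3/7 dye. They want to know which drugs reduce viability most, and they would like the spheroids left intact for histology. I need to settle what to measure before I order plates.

Most people would start by looking for the wells with the most LysoTracker staining and calling those the most damaged. That could give me a reversed ranking. In LNCaP and VCaP prostate spheroids, treated for 2 and 4 days respectively, total Deep Red fluorescence goes down with dose and mostly keeps pace with ATP.

I can't simply borrow that relationship, though. I have dog bone tumor cells and a longer exposure, and I don't know that it survives either change. Senescent cells do enlarge their lysosomal compartment, so if senescence develops by day 5, staining per cell could go up. The most useful thing I can do is sacrifice one plate to find out.

1. I'll lay out dose series of all six drugs with vehicle controls, and read ATP in spare wells on dosing day.
2. I'll treat for the full 5 days, because a shorter pilot wouldn't answer my question. Then I'll stain with 20 nM Deep Red for about 8 hours.
3. I'll record total and mean fluorescence separately, plus area, roundness and caspase signal. Roundness should catch crumbling spheroids whose area looks deceptively large.
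4. I'll inspect the controls for apoptotic cores. The prostate spheroids get them above roughly 450 µm, and I'll seed fewer cells if cores hide the drug response in mine.
5. Straight after imaging, I'll measure ATP in the same wells and plot total fluorescence over ATP against dose for each drug.
6. I'll compare each EC50 with the dose that leaves ATP at its dosing-day value. A lower EC50 would hint at arrest and a higher one at killing. Since total signal depends on size, a drop alone won't tell me which I have.

Wherever the ratio moves with dose, I'll rank by ATP on duplicate plates and test for senescence or lysosomal effects. Wherever it stays constant, I'll rank by the decline in total fluorescence and send the intact spheroids on to histology.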